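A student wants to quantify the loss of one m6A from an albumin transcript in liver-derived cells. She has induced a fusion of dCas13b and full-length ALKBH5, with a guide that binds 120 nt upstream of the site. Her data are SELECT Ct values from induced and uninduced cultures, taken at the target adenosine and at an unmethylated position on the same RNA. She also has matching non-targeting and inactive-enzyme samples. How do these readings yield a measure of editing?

Editing first requires the tethered enzyme to reach the base. With dLwaCas13a linked closely to the isolated ALKBH5 catalytic domain, that appears to require a spacer covering the site. Her construct carries the full-length enzyme on dCas13b and can work from a distance, so the upstream guide is appropriate and the standard calculation follows.

Let N be the number of transcripts and m the methylated fraction. SELECT probes elongate and ligate less efficiently across m6A, at a relative efficiency r below 1. Target product is therefore proportional to N[1 − m(1 − r)], while product at the unmethylated position is proportional to N alone.

If each PCR cycle doubles the product, their ratio is proportional to 2^(−ΔCt), where ΔCt is target Ct minus reference Ct. N cancels. Dividing the induced ratio by the uninduced ratio removes the probe constants and gives:

2^(−ΔΔCt) = [1 − m_induced(1 − r)] / [1 − m_uninduced(1 − r)].

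A value above 1 thus means less methylation. She can attribute it to targeted demethylation if both controls stay near 1.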